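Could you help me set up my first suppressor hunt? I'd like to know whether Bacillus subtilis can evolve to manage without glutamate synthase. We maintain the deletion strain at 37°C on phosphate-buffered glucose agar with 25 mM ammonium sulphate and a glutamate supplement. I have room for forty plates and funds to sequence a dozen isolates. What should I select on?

It's tempting just to drop the supplement, but you'd be testing an unknown capacity at a level picked for a well-developed one. Thresholds vary, and something operating beneath its own gives you almost nothing to see. Certain embryonic neurons seem to ignore a guidance protein at a dose that repels their neighbours, yet collect on it when the coating is five times stronger.

Your ammonium is that coating. It satisfies the native pathway, but probably not a fledgling bypass through reversed aspartase. You would likely see no colonies and answer your question with a mistaken no.

Success here depends on giving far more substrate than usual. Leave out glutamate and divide your plates among four media: your present base, that base with 74 mM urea, one with 134 mM ammonium sulphate, and one with both changes. The last should be the most productive. Put roughly 10⁷ washed cells on each plate and allow at least eight days, choosing both early and late colonies for sequencing.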